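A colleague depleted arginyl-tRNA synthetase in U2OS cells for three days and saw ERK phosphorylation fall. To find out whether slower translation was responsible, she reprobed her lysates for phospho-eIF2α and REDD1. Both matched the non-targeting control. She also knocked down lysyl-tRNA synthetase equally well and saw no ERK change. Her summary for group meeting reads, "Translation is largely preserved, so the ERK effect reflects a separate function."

She needs to measure synthesis directly in each knockdown on day three. Neither marker measures a rate, and both can stay normal while cells lose around two thirds of their synthesis. The lysyl comparison cannot rescue the argument, since that knockdown may simply spare translation.

She should label with [³⁵S]methionine/cysteine for two hours in complete medium with serum, including background wells pretreated for 30 minutes with 100 µM cycloheximide. Using acid-precipitable counts per cell, she can calculate (knockdown − background)/(non-targeting − background).

If there is a deficit, she should bracket it with cycloheximide doses maintained for three days, renewing drug and medium daily, and repeat with lactimidomycin. She should report total ERK alongside the phospho/total ratio, because prolonged inhibition can change abundance. A matching fall in the ratio would mean that reduced translation could account for her result. Otherwise, general inhibition is unlikely, though selective loss of an ERK regulator remains possible.

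For now, her summary should say that the two markers were unchanged and that protein synthesis was not measured.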